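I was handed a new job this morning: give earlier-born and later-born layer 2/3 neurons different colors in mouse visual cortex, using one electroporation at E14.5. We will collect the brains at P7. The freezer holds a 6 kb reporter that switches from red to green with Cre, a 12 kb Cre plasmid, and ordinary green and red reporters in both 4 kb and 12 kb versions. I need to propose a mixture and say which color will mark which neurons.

The usual reasoning says that a big plasmid supplies fewer copies, dilutes out first and marks early, deep neurons. That ignores where the DNA goes during the pulses, and it would reverse my labels. Tissue seems to act like a gel. Small, supercoiled plasmids reach older cells already leaving the ventricle, while large ones mostly enter cells at its surface. Those produce the later neurons, which climb past the rest. My large plasmid should therefore favor superficial cells.

The choice that matters most is to mismatch the lengths, so I will start with 4 kb green and 12 kb red. I expect double-labeled neurons above a green-only fringe.

First I will run each prep uncut to check supercoiling, and keep the stocks cold. A relaxed small plasmid could lose some of its advantage.

For equal molarity, mass must scale with length. Using 1 µg/µL green and 3 µg/µL red puts me at the ceiling of about 4 µg/µL and preserves the mobility difference.

If red is faint, or we need distinct colors, I will use the switchable reporter at 2 µg/µL with the large Cre at 15–25 ng/µL. Then switched green cells should be the later, shallower group. I will titrate each Cre stock toward equal color counts, comparing doses between hemispheres. Going near 150 ng/µL could erase red and dim green.

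At P7, I will measure each soma's distance from the pia and take one difference between population means per animal. Embryo age and field strength vary too much to compare raw depths across brains. I should expect overlapping bands a few tens of micrometers apart.

I also need a size-matched fluorescent pair, which should co-express without an offset, and a fluorophore swap, since deep cells tend to look dimmer.

The evidence is thin, especially for supercoiling, and penetration is only inferred. Nothing converts kilobases into micrometers, so I will pilot this pair first.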